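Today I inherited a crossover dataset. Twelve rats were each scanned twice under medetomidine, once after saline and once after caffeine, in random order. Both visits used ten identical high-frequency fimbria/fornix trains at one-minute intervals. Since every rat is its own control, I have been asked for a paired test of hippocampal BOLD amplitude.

Pairing won't protect me, because rats can switch response state between visits. About half of sessions show a prolonged first hippocampal response, probably afterdischarges, and their late responses are larger too. A switch could mimic a caffeine effect even with train one removed.

I'll label every scan blind by first-response recovery time, average trains five to ten against their preceding 12-second baselines, and compare treatments within state, with rat as a random effect. Since caffeine might change the state itself, I'll also report state counts and the full paired comparison.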